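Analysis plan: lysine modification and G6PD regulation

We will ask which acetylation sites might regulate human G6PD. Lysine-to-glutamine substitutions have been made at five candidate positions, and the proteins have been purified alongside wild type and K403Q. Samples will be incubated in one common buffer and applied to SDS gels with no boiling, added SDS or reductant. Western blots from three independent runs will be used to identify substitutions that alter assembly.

The bands arise as oligomers meet SDS in the gel and either separate or survive. Normal enzyme mostly separates, with around 70% appearing as monomer. Disrupted structural NADP+ binding yields a resistant, slower dimer with little activity. We will therefore not score surviving dimer as evidence of activation.

The primary outcome will be the top dimer fraction. We will draw separate boxes around the upper, middle and lower bands near 116 kDa and around the monomer, correct each for background, and divide by the four-band total. Each fraction will be compared with wild type by one-way ANOVA followed by Dunnett's test.

A substitution that increases top dimer and decreases monomer will be provisionally called damaging, even if it lies far from the NADP+ site. Confirmation will require activity assays, size-exclusion chromatography and loss of the shift upon complete denaturation. Unchanged proteins will undergo activity and thermostability testing.

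Findings elsewhere are mixed, so the analyst must check that K403Q shows excess slow dimer before interpreting any candidate.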